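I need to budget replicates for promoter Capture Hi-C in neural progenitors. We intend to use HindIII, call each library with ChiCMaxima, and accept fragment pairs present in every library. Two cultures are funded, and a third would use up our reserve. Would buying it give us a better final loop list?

Under this rule, every added sample must reproduce a position perfectly. But scant counts make positions jitter, so each extra sample is another chance to lose something real. Our third library could veto a true loop merely by peaking one fragment away. I'd spend the reserve, shrink the list, and probably blame the new culture.

The matching rule therefore comes before the purchase. Good libraries often place the same loop several fragments apart, and ChiCMaxima's exact agreement can be below 10%. Choosing a caller for its higher overlap wouldn't assure better loops. As other groups' experience is mixed, I'll examine same-bait nearest-call distances in our first two libraries and set a tolerance from them, provisionally 20 kb. That gives up single-enhancer precision. With exact and tolerant agreement both in hand, I'll decide about the third culture, and require support within the tolerance in every replicate we make.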